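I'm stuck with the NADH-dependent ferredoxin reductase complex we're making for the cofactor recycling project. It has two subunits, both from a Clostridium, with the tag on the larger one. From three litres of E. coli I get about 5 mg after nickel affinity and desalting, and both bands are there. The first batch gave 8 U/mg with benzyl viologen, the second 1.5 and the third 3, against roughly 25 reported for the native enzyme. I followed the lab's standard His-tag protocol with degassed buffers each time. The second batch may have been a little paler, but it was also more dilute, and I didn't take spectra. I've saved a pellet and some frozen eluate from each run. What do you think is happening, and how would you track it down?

My best bet is incomplete or oxygen-damaged iron-sulfur clusters, since degassed buffers pick up air quickly during a bench prep. Next comes flavin loss on the columns, then a shortage of the untagged subunit.

1. Reassay all three eluates together anaerobically, with and without preincubation in 10 µM FAD and FMN. Rescue means you should add flavin to your buffers, while converging rates without it implicate the assay, as oxygen reoxidises viologen.
2. Take spectra and measure iron per protein. Activity tracking iron and absorbance near 420 nm points to clusters, though flavin absorbs there too.
3. Run equal loads on a gel. If the small subunit varies, wash more gently or move the tag onto it.
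4. Lyse some of each pellet anaerobically with lysozyme and compare activities against an empty-vector control. Similar rates implicate purification, whereas the original ranking implicates expression.

Next time, induce anaerobically at about 20 °C with 0.5 mM each of ferric ammonium citrate and cysteine, ideally in an iscR deletion strain. Purify in one day in a glovebox, with 10% glycerol, flavin and 1 mM DTT if your resin tolerates it, tracking total units at each step.

If iron stays low, reconstitute anaerobically with ferrous iron, sulfide and DTT, then desalt. Check that the published 25 U/mg used the same acceptor and temperature before chasing it.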